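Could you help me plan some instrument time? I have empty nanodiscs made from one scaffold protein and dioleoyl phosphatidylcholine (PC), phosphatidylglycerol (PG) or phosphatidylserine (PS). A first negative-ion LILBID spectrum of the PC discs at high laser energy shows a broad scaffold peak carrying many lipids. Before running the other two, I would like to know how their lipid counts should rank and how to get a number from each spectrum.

The usual prediction puts PG and PS above PC because salt bridges and hydrogen bonds strengthen without water, but those headgroups give no extra retention on the scaffold. All your lipids have dioleoyl chains, so expect a three-way tie. The scaffold mainly contacts tails, which is a plausible but untested explanation.

First confirm that each batch is homogeneous by size exclusion. In 50 mM ammonium acetate near pH 7, raise the laser energy until monomers with resolved adducts appear, then leave it fixed. Record bare scaffold too.

On a mass scale, subtract the bare scaffold's full width at half maximum from that of the lipid-bearing monomer, and divide by the lipid mass. This count reflects spread rather than a true mean. Check it against the resolved adducts, and call gaps of one or two lipids ties unless replicates separate them.

If you want a sample that should retain less, make dimyristoyl PG discs, perhaps with a smaller scaffold. Shortening the chains of PC will change little.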